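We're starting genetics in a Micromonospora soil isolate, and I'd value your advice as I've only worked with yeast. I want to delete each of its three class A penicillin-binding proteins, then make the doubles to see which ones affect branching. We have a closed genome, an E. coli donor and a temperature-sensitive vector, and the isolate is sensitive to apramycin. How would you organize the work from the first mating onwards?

I'd make three unmarked, in-frame deletions in parallel, so you can reuse apramycin for the doubles. Use flanks of about 2 kb, since recombination is much less efficient than in yeast.

- Establish conjugation with empty vector first, ideally using a nonmethylating donor such as ET12567/pUZ8002. Try both spores and young, fragmented mycelium on ISP2 or SFM with 10 mM magnesium chloride.
- Mate at 28 to 30 °C for 16 to 20 hours, then overlay to give about 50 µg/ml apramycin and 25 µg/ml nalidixic acid, checking that your isolate tolerates the latter. Allow one to three weeks.
- Restreak, then shift to 37 °C with apramycin to select integrants. Test growth at that temperature beforehand.
- Passage two or three times without antibiotic, screen for sensitive colonies, and distinguish deletions from revertants by PCR outside the flanks. Purify well, because mycelial colonies are often mixed.
- Keep two independent isolates of each single, build the three doubles, then sequence and complement those with phenotypes.

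If you only get revertants, repeat the passaging and screening with osmotic support (10 to 20% sucrose plus magnesium, if your isolate tolerates it), since a wall mutant can fail to arise on routine agar yet grow there once established. Move confirmed mutants promptly back to routine agar to compare branching. This may not help in Micromonospora, so the next step is to delete with an inducible copy present. If mating is poor, an integrating vector such as pSET152 helps separate transfer problems from replication problems.

Measure branches per unit length in young hyphae, alongside growth rate, since slow growth alone can change branching.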